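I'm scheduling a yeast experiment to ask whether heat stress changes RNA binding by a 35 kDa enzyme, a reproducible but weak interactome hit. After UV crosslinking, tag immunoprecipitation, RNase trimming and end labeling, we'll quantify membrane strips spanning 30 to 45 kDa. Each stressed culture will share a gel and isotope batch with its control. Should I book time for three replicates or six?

Isotope decay between runs is the usual concern, but your pairing takes care of it.

Before counting replicates, consider that the strips decide what is real before anyone has looked. A boundary fitted to ordinary cases removes the same unusual ones every time, so repetition cannot repair the loss. Tumor researchers meet this when they discard nuclear profiles rich in mitochondrial RNA as damaged, and thereby erase dying regions that really were in the tissue.

Your discarded membrane could hold something equally real. A weak hit may bind through a minor form running well away from the main band. Support for this is limited to one protein, but if heat changed such a form of yours, six replicates could agree on a false "no change".

Book a pilot first, with both temperatures, untagged and no-UV controls, and uncut membranes. Image the radioactivity, then probe the same membranes for the tag at short and long exposures. Wherever the signals coincide, divide background-subtracted label by that species' own unsaturated tag signal.

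Allow time to incubate lysates with and without protease inhibitors, particularly if a faster band turns up. Its presence in the no-UV lane would not establish that it existed before lysis, and cleavage must be excluded before you call it a subpopulation. Nor would a blank 35 kDa band establish nonbinding, since labeling efficiency affects the signal. Then choose your replicate number from the variability of the separate scores.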